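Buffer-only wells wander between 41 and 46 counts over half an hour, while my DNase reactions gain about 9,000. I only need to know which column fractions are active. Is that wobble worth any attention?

No. A spread of 5 counts is less than 0.1% of your 9,000 count signal and is ordinary reader noise, so go ahead and pick your fractions.

Plot the gain against fraction number and pool the peak. If several neighbours all reach the same plateau, they have probably used up the substrate, so compare their early slopes or rerun them at a tenfold dilution to see which hold most of the activity.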